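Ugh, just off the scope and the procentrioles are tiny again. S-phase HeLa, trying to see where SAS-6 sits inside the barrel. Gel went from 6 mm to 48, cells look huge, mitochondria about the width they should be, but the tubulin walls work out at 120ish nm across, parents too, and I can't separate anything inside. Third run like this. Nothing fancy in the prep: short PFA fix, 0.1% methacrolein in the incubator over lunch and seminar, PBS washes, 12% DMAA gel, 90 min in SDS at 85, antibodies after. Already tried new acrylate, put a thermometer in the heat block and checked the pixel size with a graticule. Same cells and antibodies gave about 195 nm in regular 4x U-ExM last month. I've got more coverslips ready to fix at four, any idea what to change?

My best bet is the methacrolein over lunch and seminar, since that step needs only minutes. Your centrioles are expanding about fivefold in an eightfold gel, which suggests they're still crosslinked while looser structures open normally. At four, I'd keep one coverslip as your usual control and try these, likeliest first:

1. Cut the 0.1% methacrolein to a timed 7 to 10 minutes at 37 °C, and wash promptly in PBS, three times for 5 minutes. Even 20 minutes can restrict centrioles, probably by linking tightly packed proteins together. The window may shift with your fixation, so try 3, 7, 10 and 20 minutes if you have enough coverslips.
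2. Drop both the PFA fix and methacrolein, in case fixation is locking the barrel. Use U-ExM anchoring (1.4% formaldehyde and 2% acrylamide, 3 to 5 hours at 37 °C), then your DMAA gel.
3. Check that the SDS buffer is pH 6.8. Your 90 minutes at 85 °C should then be enough. If briefly anchored centrioles still lag, denature half a gel at 95 °C for 90 minutes, watching for signal loss.

Measure about ten end-on parents per condition. You want about 1.55 µm peak to peak in an 8x gel, versus your current 0.96 µm. Pick the condition that gets there with round barrels and good SAS-6 signal, because too little anchoring loses protein and also gives small rings. Look for SAS-6 at the procentriole's proximal end, as HeLa parents lack the cartwheel.

Put a spare coverslip through regular U-ExM too. With STED or SIM, if available, that should separate SAS-6 from the wall.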